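This method is for thawing slow-frozen human cartilage microtissues that will be fused in serum-free medium. Transferring them straight into that medium kills cells on their surfaces and lowers metabolic activity. They still fuse, but with seams that stain weakly for glycosaminoglycan with Alcian blue and do not remodel in culture. Chondrocyte constructs also stain less overall. Viability stays fairly high, so a whole-tissue figure can hide the damage.

The seams probably form where dead surface cells become trapped between neighbouring microtissues. Why the cells die is less clear. One possibility is oncotic shock, in which a sudden fall in external protein ruptures membranes. Another is that a direct transfer leaves toxic DMSO behind. Stepwise washing reduces the damage whichever is right.

Thaw at 37 °C and use solutions warmed to the same temperature:

1. Wash the contents of each 1 mL vial in 10 mL of DMSO-free medium containing 90% fetal bovine serum.
2. Soak for five minutes in medium containing 50% serum.
3. Soak for five minutes in medium containing 10% serum.
4. Wash into serum-free chondrogenic medium.

Expect nearly 100% viability and better matrix staining than after direct transfer. Early metabolic activity often remains below that of never-frozen tissue, and marrow stromal constructs can look slightly paler. Fuse at 2% oxygen, because 20% produces pale joints even in never-frozen tissue.

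One animal-free option replaces the three serum steps with human serum albumin at 2.25, 1.25 and 0.25 mg/mL. That is roughly a tenth of the albumin in the serum series, so compare it with serum washes before relying on it.

To assess recovery, locate dead cells by confocal live/dead imaging, with an ethanol-killed control. After fourteen days of fusion, compare the Alcian blue staining of the joints with that of never-frozen constructs. A metabolic assay such as resazurin cannot by itself distinguish dead cells from less active ones.

Stepwise washing works in vitro for chondrocyte and marrow stromal microtissues of about 5,000 cells, cultured for five to ten days before freezing. Direct transfer harms microtissues frozen either in 90% serum with 10% DMSO or in the serum-free solution CS10, so serum-free freezing is no reason to skip the washes. For other organoids or cell suspensions, the extra minutes are a cheap precaution wherever serum is acceptable. Keep direct transfer only where it matches never-frozen controls in your own system, and otherwise wash stepwise by default.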